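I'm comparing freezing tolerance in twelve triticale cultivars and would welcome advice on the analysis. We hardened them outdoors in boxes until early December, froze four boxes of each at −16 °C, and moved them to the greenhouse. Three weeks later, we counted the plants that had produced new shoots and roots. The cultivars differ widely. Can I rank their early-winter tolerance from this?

Most people would start with percentage survival, and that is correct here. December sampling becomes a problem when fluorescence from thawed leaves stands in for plant survival, because that proxy works best after weeks of natural frost. You counted regrowing plants, so you measured the outcome directly and need no February repeat.

Divide survivors by plants frozen in each box, and average by cultivar. For confidence intervals, fit a binomial model with cultivar as a fixed effect and box as a random effect. Then rank the cultivars by estimated survival.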